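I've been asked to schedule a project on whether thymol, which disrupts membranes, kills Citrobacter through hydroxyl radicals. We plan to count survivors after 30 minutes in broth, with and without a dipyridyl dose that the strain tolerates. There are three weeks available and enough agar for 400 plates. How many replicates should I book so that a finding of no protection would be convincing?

Before doing a power calculation, I notice that the argument rests on an inhibitor working inside cells already under attack. Tolerance in unstressed cells can't establish that. Two treatments may interact, and replication only measures their combined effect more precisely.

With thymol as the attack and dipyridyl as the inhibitor, equal counts could mean that radicals don't matter, or that they were never suppressed. In principle, protection might also be offset by harm. I could spend all three weeks putting narrow error bars on a false exclusion of radicals.

In E. coli, otherwise harmless dipyridyl can intensify the radical signal, DNA damage and death from a membrane-active agent. Findings elsewhere are mixed, and for Citrobacter this is only a suspicion. Still, no number of replicates will do unless I verify suppression during co-treatment.

Week one therefore goes to three independent cultures, each split between solvent and thymol at 0, 250 and 500 µM dipyridyl. I'll plate everything and measure hydroxyphenyl fluorescein by flow cytometry, including no-dye tubes. Week two goes to aerobic versus anaerobic killing and signal without chelator, using anaerobic starters and purged medium in which an obligate aerobe cannot grow. I'll spend week three on extra chelator replicates only if the signal actually fell.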